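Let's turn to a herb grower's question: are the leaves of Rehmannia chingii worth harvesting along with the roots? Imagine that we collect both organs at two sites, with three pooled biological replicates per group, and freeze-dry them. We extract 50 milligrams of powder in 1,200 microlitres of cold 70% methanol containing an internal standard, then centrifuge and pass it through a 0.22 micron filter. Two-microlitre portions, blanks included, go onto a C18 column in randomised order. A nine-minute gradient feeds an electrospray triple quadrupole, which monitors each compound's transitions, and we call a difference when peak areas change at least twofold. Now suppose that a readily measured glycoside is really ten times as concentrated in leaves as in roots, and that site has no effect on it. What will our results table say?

If the table missed this glycoside while every control looked fine, where would I look? Instrument drift comes to mind, but pulling tenfold below twofold takes a bias of more than fivefold between organs. Ordinary drift is roughly tens of percent, randomisation spreads it across groups, and the internal standard would expose a large swing.

What that standard could miss is something happening only at the glycoside's retention time. Leaves and roots contain different co-eluting compounds, so electrospray suppression could differ between them. That could plausibly distort the ratio, perhaps by up to roughly twofold, but a fivefold penalty confined to leaves would be unusual with a small injection and chromatographic separation. A very abundant glycoside could also saturate the response, although I have no particular reason to expect such severe compression for one that is readily measured. A diluted extract would check both effects.

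I expect the table to list the glycoside as higher in leaves at both sites, by roughly tenfold in peak area (a log2 change near 3.3), with no site difference called. That supports harvesting leaves for this compound per gram of dry material, although the exact ratio and absolute yield would need calibration in each matrix.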